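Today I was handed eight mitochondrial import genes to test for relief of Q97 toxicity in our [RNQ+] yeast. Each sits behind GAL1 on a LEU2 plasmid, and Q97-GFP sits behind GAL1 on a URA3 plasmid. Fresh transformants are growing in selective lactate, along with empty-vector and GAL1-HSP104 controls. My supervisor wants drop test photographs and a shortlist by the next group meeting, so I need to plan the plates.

Both genes switch on together, and Q97 aggregates within hours. If I spot straight from lactate, even Hsp104 may give only scattered colonies. I'll therefore grow half of each culture overnight in selective 2% galactose, equalize densities, and spot tenfold dilutions of both halves on galactose and glucose. My shortlist will come mainly from preinduced spots that grow uniformly while identically treated empty vector stays inhibited. I'll also count colonies in the direct spots. If they recur with a candidate but not with vector, they support suppression, probably through gradual loss of Rnq1 seeds.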